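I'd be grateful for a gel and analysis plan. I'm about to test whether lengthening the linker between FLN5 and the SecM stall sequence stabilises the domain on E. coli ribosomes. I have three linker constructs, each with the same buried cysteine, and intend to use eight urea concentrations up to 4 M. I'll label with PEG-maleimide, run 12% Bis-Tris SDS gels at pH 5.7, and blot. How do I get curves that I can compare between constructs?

Plan to place every quantification box individually. Your peptidyl-tRNA will run lower after the intermediate urea incubations, SDS notwithstanding. A fixed template would miss part of it, and you might wrongly conclude that a linker was being cut or the domain was unfolding.

1. Complete the incubation and labelling, then quench. Digesting earlier would free the chain and could change its folding.
2. Treat half of each sample with RNase A, and load the two halves in adjacent lanes.
3. Confirm that the untreated bands lie higher. If they don't, the digest failed or the tRNA had already been lost.
4. Check that each construct's digested bands are level, as the shift needs attached tRNA. If they're uneven, look for incomplete digestion, proteolysis or a distorted gel.
5. In the untreated lanes, subtract background and calculate labelled/(labelled + unlabelled). Experience at the bench is that the shift doesn't disturb this ratio.

Ribosomes fall apart in strong urea, so unless you have independently shown yours survive, compare the three linkers using fits below about 3 M.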